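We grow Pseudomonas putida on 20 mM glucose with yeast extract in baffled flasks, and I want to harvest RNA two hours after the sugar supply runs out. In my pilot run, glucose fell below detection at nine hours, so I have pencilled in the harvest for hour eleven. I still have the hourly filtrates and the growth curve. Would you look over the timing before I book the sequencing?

Your cells may still have plenty of sugar carbon at hour eleven. Aerated Pseudomonas cultures can turn glucose into extracellular gluconate and 2-ketogluconate, then feed on those later. Both retain six carbons, so glucose can approach zero with most of its carbon still available. Even in a strain with no annotated glucose dehydrogenase, you would need to check.

Run the filtrates and uninoculated medium by proton NMR with an internal standard, or use separate enzymatic assays. For each time, calculate S = glucose + gluconate + 2-ketogluconate in mM. The net sugar carbon consumed is 6 × [S(0) − S(t)] mmol/L.

Schedule the harvest two hours after S approaches zero. If your pilot ends before that, repeat it in replicate through stationary phase, sampling closely around glucose depletion so that you catch any gluconate peak. Remember that yeast extract supplies other carbon, so sugar exhaustion need not mean starvation.

If both acids prove negligible throughout growth, your glucose curve is a reasonable guide and hour eleven can stand.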